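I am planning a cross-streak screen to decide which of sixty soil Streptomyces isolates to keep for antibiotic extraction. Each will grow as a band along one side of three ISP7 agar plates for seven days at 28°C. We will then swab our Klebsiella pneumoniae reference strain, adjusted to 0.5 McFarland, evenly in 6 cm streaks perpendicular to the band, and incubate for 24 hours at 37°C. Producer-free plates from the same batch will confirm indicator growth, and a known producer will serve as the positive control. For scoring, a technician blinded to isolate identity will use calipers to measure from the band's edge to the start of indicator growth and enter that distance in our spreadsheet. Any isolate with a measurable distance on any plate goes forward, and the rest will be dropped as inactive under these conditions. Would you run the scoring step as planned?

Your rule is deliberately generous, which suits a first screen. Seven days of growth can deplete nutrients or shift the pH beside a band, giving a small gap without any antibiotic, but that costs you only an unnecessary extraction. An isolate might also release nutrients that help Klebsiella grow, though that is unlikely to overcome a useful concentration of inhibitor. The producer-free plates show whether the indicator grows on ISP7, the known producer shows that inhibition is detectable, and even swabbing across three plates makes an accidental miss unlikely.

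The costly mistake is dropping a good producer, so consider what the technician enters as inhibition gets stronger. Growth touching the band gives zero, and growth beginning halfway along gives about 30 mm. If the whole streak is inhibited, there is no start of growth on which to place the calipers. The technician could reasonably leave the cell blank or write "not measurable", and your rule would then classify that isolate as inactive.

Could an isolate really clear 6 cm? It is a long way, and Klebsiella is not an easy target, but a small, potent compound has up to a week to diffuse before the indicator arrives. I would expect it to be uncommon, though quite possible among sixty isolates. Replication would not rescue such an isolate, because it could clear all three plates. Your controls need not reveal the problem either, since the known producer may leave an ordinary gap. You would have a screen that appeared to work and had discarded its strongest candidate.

Giving empty streaks their own category would fix that, but would still assume that inhibition always begins at the band. Reasonable as that sounds, limited experimental evidence points to exceptions, particularly for Klebsiella against Streptomyces on ISP7. The indicator can grow next to the producer and then thin out or disappear farther away. Nobody has established why, or how widely it happens. Such an isolate could earn three honest zeros from your calipers while suppressing a long stretch of every streak.

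I would therefore replace the single distance with a reading of the whole streak. Have the technician note the start and end of every thinned or bare stretch, and total partial and complete inhibition separately, with no growth at all entered as 60 mm of complete inhibition. Judge thinning against the variation among your producer-free plates, which should be swabbed identically and grow evenly throughout.

Any isolate with an affected stretch goes forward, wherever that stretch lies. Where it lies beyond healthy growth, streak again in the opposite direction. Real inhibition should return at about the same distance from the band, whereas a swab running short of cells will fade along the stroke.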